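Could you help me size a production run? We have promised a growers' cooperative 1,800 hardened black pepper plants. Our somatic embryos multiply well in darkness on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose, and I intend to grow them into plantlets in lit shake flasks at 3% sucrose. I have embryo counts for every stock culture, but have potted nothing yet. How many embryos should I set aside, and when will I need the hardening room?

Change the conversion sugar to glucose before you budget. Sucrose gives plenty of plantlets, but their taproots are weak, and you could lose about half during hardening, even after rooting on charcoal medium. Glucose produces thick, branched taproots, and nearly all should survive.

Keep your stocks on 1% sucrose, because 3% glucose suppresses multiplication. For conversion, make full-strength, hormone-free liquid SH with 30 g/L glucose as the only sugar, at pH 5.8. Shake 50 mg of torpedo to cotyledonary embryos in 50 mL per 250 mL flask at 25°C under 16-hour days, renewing the medium on day 15. Book the room from about day 30, when you will pot directly into equal parts sand and potting soil and cover with moistened clear bags for 15 days.

This advice rests on one laboratory's controlled-room experience, so first take at least three flasks per sugar through hardening. Then calculate:

Embryos needed = 1,800 ÷ (conversion fraction × survival fraction).

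If your measured yield were 0.9, you would need 2,000 embryos. Staying with sucrose could roughly double that.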